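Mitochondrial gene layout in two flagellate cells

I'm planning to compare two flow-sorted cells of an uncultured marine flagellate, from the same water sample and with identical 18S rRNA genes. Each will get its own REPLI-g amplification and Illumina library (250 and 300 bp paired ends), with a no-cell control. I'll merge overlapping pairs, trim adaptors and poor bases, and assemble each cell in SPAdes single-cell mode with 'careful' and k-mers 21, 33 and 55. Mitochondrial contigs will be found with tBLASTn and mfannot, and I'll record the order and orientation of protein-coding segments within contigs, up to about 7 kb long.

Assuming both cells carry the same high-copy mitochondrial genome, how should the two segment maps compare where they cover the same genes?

The two maps should agree wherever they cover the same region, with the same protein-coding segments in the same order and relative orientation. Contigs may start and end at different places, and one may be the reverse complement of its counterpart, but neither is a biological difference.

Both assemblies are independent reconstructions of the same molecules. The difference between 250 and 300 bp reads may slightly affect how far contigs extend through repeats, but it does not alter the underlying gene arrangement.

The main thing to weigh is that REPLI-g produces chimeric joins, often inversions, which could resemble rearrangements. To change a map, a false join would have to displace the true one during assembly. With a high-copy genome, amplification starts from many templates, so any particular chimera should usually be heavily outnumbered by reads spanning the correct junction. SPAdes single-cell mode is also designed to remove such connections, and separate reactions are very unlikely to create the same one. Chimeras should therefore have little effect on well-covered contigs of up to 7 kb.

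Uneven amplification will mostly affect completeness. One cell may yield a single contig where the other yields two, or lack a segment that the other recovers. After aligning the shared stretches and flipping contigs as needed, you should see matching layouts, with each cell independently supporting the arrangement found in the other.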